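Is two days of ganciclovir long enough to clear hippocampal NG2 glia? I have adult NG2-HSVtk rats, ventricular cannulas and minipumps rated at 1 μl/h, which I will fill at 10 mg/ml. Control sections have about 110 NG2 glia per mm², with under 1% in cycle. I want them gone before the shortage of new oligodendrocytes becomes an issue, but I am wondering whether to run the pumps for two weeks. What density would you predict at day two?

Best answer: I would predict about one cell per mm² or fewer, so two days should be enough.

Concentration × flow × 24 gives you 240 μg daily. Delivered continuously, that leaves roughly 15% after a day, though animals vary a lot, and under 1% after two. Multiplying by 110 gives around 17 cells per mm², then around one at most.

Your cycling fraction describes undisturbed tissue. Once the first dividing cells die, surrounding NG2 glia start dividing to fill the gaps, which exposes them to the drug. That response appears quick enough to consume almost the entire population. Even a middle estimate of 70% loss would leave you predicting dozens of times too many survivors.

Other groups have had mixed outcomes, so confirm this in your colony. Count cells carrying both NG2 and Olig2 in each hemisphere, and check that Olig2-positive, NG2-negative cells have not increased, which would suggest marker loss. Examine neurons too, because inflammation and substantial neuronal death can accompany ablation this early.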